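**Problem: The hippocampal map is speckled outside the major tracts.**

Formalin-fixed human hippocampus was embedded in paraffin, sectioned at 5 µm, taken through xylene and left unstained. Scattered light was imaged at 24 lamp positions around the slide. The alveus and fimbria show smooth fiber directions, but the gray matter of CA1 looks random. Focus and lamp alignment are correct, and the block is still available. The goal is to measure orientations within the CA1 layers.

The usual response is to lengthen the exposure or add a stain. However, exposure cannot replace lost refractive index contrast, and stains recover only some gray matter orientations. The likely cause is dewaxing, which leaves tracts measurable while gray matter falls to noise level.

**Remedy:** Repeat the scan on a section that is still in paraffin.

1. Recut the block and dry the slide without melting the wax. Keep it away from solvents, stains and solvent-based mountants.
2. Wipe the exposed glass clean.
3. Reset the exposure, which may need to be ten or more times shorter. Use that setting at all 24 positions.
4. Apply your normal diffuser correction and orientation analysis.
5. Review CA1 before dewaxing or staining for landmarks.

**Verification:** Support for this remedy is sparse and mainly qualitative. Check that CA1 pixels have peaks about 180° apart and that a second section reproduces the local pattern. A smooth fimbria is insufficient proof, and the original speckle should not be reported as fiber loss.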